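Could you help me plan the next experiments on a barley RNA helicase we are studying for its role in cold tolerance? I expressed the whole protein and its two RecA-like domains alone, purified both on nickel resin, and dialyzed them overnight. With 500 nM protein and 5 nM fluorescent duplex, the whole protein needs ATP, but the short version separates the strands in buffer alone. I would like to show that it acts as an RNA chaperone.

First find out whether the short version brought its own ATP. A truncated core can apparently hold nucleotide through purification and overnight dialysis even when the whole protein loses it, so parallel preparation does not control for this. At your concentrations, one nucleotide per subunit means a hundred per duplex.

1. Read A260/A280 for both proteins, blanking with their dialysis buffer. Expect about 0.6 for clean protein. A value near 1 suggests nucleotide or nucleic acid.
2. Dialyze the core against fresh buffer until its ratio settles near 0.6, and confirm by SDS-PAGE that it is intact. If the ratio stays high, test for bound RNA or DNA.
3. Assay the original and redialyzed core at equal concentrations, each with and without ATP.

If unwinding now needs ATP, carryover is the likely explanation. If it fails under both conditions, suspect damage. If it persists without ATP, exclude ribonuclease on a gel and then pursue passive melting.

Evidence for such retention is limited and may not extend to RNA helicases, so let the retest decide. Meanwhile, write "unwound RNA without added ATP."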